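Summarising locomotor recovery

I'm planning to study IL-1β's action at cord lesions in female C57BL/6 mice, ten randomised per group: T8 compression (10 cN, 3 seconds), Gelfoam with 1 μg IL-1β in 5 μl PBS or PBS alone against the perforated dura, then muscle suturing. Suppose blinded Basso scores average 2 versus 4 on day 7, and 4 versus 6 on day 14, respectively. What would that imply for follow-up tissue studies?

Your IL-1β starts in the sponge, from which some will cross the perforated dura, some will remain and degrade, and some will drain into muscle and blood. The cord dose is therefore below 1 μg, and exposure is probably concentrated in the first hours to days. That limits what you can say about dose, but incomplete delivery would not create a deficit. Pressure from the Gelfoam and damage from opening the dura are shared with your PBS group.

The escaped fraction deserves thought, because 1 μg is roughly 50 μg/kg, enough to make a mouse lethargic if much is absorbed. To explain your scores, though, sickness would have to persist for two weeks and change how the hindlimbs work. Circulating IL-1β clears quickly, and acute sickness should resolve within a few days. On the Basso Mouse Scale, 2 versus 4 separates ankle movement from occasional plantar stepping, and 4 versus 6 separates occasional stepping from frequent stepping with some coordination. Lingering lethargy is an unlikely explanation for either gap. Early systemic inflammation could contribute to real cord damage, so the scores alone do not locate the responding cells.

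At the final step, the averages lose some information. Both groups gain two points, but the scale is ordinal, so this does not establish equal rates of repair. Your treated mice reach the controls' day 7 score a week later, which fits either delayed recovery or a lasting deficit.

I would read this as IL-1β worsening locomotor outcome through day 14, and it justifies the tissue work. At day 14, compare lesion size, spared white matter, axon preservation, astrogliosis and microglia or macrophage responses, expecting more damage and less sparing with IL-1β. Add tissue from days 1–3 for neutrophil entry and cell death, and follow a cohort longer if you want to establish permanence.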